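In methanol-fixed filarial worms, re-embedding a frozen piece onto flattened OCT compound makes multiple intact longitudinal cryosections easier to get, a gain known from bench experience rather than counted yields. The usual approach for spatial transcriptomics is to freeze the specimen in OCT, align the block face with the blade and assume the worm lies parallel. Such blocks can give usable data, but intact sections can be hard to obtain.

For a workable preparation, wash the worms three times in PBS, fix in 100% methanol at -20 °C for 5 minutes, and stain briefly with hematoxylin so they are visible in the block. Cut a piece about 5 mm long, cover it with OCT in a mold, freeze immediately and store at -80 °C. Before sectioning, re-embed the piece onto flattened OCT on the cryostat chuck. For the transfer, an untested but reasonable first try is to shave the bed flat with the blade, keep the head angle and chuck rotation unchanged, and trim old OCT from the piece before laying it down and covering it. Cut at 8 µm, expecting fewer than 20 sections, and place them on the slide without overlapping their OCT.

Although thawing can degrade RNA, re-embedding leaves the RNA integrity number (RIN) about the same in these fixed worms. Spatial expression profiles are also similar, though that rests on very few animals.

Orientation is the likely reason re-embedding helps. A blade cuts a plane, so even a small tilt carries a long, thin specimen out of the section. Fresh OCT and refreezing might instead support the tissue better, and re-embedding works under either explanation.

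This experience comes from posterior pieces of adult female Brugia malayi, about 150 µm across. For other species, stages, body regions, thicker specimens or transverse sections, treat the method as a starting point with an unknown benefit. Do not assume that RNA in unfixed tissue tolerates the extra handling.

If your system differs or sections still tear, have one operator cut a few matched spare pieces each way in alternating order, count intact full-length sections, and compare RIN in duplicate, pooling sections from 2-3 pieces per extraction. Keep the original block if re-embedding gains nothing or harms RNA, and examine fixation and cutting temperature if both tear.

For longitudinal sections of thin, methanol-fixed filarial worms, re-embed onto flattened OCT by default.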